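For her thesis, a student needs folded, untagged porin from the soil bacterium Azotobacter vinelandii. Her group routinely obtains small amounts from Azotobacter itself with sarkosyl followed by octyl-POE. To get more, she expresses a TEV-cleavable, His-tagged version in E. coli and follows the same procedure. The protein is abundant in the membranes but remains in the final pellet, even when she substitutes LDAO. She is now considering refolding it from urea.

Question 1. Has she shown that the protein needs refolding?

No. She has shown only that it is insoluble after sarkosyl. This pretreatment can prevent a recombinant porin from dissolving in a detergent that extracts it from untouched membranes. Success in Azotobacter does not guarantee success in E. coli, and switching to LDAO left the suspect step in place.

Question 2. Which experiment should come next?

The essential comparison is extraction with and without sarkosyl. She should prepare both kinds of sample from one lot of total membranes, then try her existing detergents, 1% SB3-14 and 5% Elugent on each. Every supernatant and pellet, the sarkosyl wash included, goes on a blot at equivalent loading. Better recovery without pretreatment is a reason to drop it. This pilot is necessary because support for the effect is slender and plenty of porins fractionate well with sarkosyl. She should also run small TEV digests in the candidate detergents, as the enzyme can fail in SB3-14 while working in Elugent.

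Question 3. If untreated membranes and Elugent perform best, how does she get her protein?

She starts by homogenising total membranes in 20 mM Tris-HCl pH 8.0 and 150 mM NaCl containing 5% (v/v) Elugent and EDTA-free protease inhibitors. After overnight rotation at 4 °C, she spins for one hour at 100,000 × g. She dilutes the supernatant fourfold to 1.25% Elugent and recirculates it through nickel resin overnight at 4 °C. She washes with buffer containing 0.25% Elugent and 30 mM imidazole, then elutes by raising imidazole to 250 mM.

Next she adds His-tagged TEV, dialyses to 10 mM imidazole overnight at room temperature, and collects what flows through a second nickel column. Gel filtration exchanges the Elugent mixture for 0.45% (w/v) C8E4. Together, these columns remove the inner membrane contaminants. Finally, she assesses folding from the oligomeric state on gel filtration and the migration of unheated and boiled samples.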